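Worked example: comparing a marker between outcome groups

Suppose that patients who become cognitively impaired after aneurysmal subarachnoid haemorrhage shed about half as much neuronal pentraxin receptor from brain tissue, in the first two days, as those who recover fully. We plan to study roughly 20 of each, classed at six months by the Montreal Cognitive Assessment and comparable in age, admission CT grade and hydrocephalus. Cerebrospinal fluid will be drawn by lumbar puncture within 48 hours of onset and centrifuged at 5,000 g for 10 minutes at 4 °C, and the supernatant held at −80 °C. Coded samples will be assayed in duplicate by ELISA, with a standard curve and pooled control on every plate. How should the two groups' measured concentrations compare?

Your samples will contain blood, so the first question is whether the ELISA would be reading circulating receptor. Neuronal pentraxin receptor is made mainly by neurons, and its shed portion passes directly into cerebrospinal fluid. Blood overwhelms a marker when its plasma concentration greatly exceeds that in the fluid, as with albumin, which is not expected for this protein. To shift a true ratio of 0.5 even to 0.75, blood would have to add as much receptor to each group as the brain supplies in recovered patients. That is unlikely, and comparable CT grades also argue against a large imbalance in contamination.

Timing deserves a thought too, because lumbar fluid drawn very early still contains receptor shed before the bleed. The fluid normally turns over several times a day, however, so even with slower circulation after haemorrhage, this should soften the contrast without removing it across a 48-hour window. Comparable hydrocephalus makes a large group difference in clearance unlikely.

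You should therefore see lower concentrations in the patients who become impaired, at roughly half those of the recovered group, with overlap between individuals. The gap may be somewhat smaller if many punctures fall in the first few hours.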